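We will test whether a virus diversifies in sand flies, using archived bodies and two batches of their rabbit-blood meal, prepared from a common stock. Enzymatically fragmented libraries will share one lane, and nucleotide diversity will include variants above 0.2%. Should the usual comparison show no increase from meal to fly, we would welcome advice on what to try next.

The proposal sums rare differences without establishing how many each material yields by error alone. Because nearly all positions are unchanged, a small false-call rate can contribute more than true variation does. Plant geneticists face this when genotyping software, probably through neglecting base quality, reports masses of variants at sites where a family is actually uniform.

Here, false calls in the meal would raise the starting value, and real diversification in the flies could be dismissed as absent.

In mosquito experiments, particular bloodmeal batches carry excess low-frequency G>U, probably from oxidation in blood, which enzymatic fragmentation cannot undo. Whether these meals do is unknown, so I would check before adding flies, and indeed whatever the result. Tabulate the twelve substitution types for each meal and body at matched depth, separating G>U from C>A. If only meals show the excess, substitute an unaffected batch or the stock. If neither is available, exclude G>U within the affected frequency range from all samples, flag those calls as uncertain, and present both estimates.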